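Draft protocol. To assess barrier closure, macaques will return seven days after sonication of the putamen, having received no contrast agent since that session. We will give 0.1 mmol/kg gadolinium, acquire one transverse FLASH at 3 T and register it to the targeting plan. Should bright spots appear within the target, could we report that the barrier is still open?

Comments. Carryover of the earlier dose is the obvious concern, but a week allows essentially all of it to clear.

More important, the test treats the presence of a probe as proof that it has crossed a wall. Where the readout sees both sides of that wall, an intact one can also score positive. Fresh gadolinium will fill the vessels supplying the putamen, and FLASH displays them brightly, so you could report persistent leakage in sealed tissue. MPRAGE could instead obscure a weak remaining leak. You need flowing blood suppressed as well as a subdued background.

1. Use T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), with TR 700 ms and TE about 6.4 ms.
2. Because results elsewhere are inconsistent, check it against FLASH on fresh openings, alternating scan order.
3. Confirm that large vessels are dark, and follow each spot through three planes to exclude slow veins.
4. Report persistence only for foci without counterparts in the unsonicated putamen.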